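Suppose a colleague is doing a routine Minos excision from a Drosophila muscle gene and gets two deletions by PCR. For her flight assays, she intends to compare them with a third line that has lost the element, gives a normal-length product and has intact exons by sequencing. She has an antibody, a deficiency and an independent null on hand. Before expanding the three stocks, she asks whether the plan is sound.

Stain the third line before calling it a control. Complete Minos excision with unchanged coding sequence can still leave a fly without detectable protein, so she could be comparing mutants with another mutant. Validate the antibody on the null, then stain homozygotes beside wild type and that null. If signal is repeatedly low, choose another control and cross the suspect to the deficiency and the null. Failure to complement would confirm another allele. Since PCR supplied her deletions, she needn't stain every stock. If protein and flight are normal, she should go ahead.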